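Two batches of rabbits given an identical vaccine can make antibodies of different potency, for unknown reasons. Stored samples from one batch may give the same answer on every assay, yet mislead as the benchmark for a new vaccine. Remeasuring cannot expose variation from something that was settled before measurement began.

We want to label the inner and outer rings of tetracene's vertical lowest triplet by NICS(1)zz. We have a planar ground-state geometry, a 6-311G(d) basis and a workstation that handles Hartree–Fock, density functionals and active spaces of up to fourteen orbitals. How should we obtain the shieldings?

Choosing one electronic-structure method is like choosing one batch of rabbits, since every rerun inherits its peculiarities. In smaller acenes, UB3LYP makes triplets about 10–30 ppm too antiaromatic relative to full π-space CASSCF, even with clean spin. The unexplained gap may shrink with size, but we should suspect that it could mislabel a nonaromatic tetracene ring.

Vaccine workers immunize their comparator concurrently, whereas a calculation needs a different method. CASSCF-GIAO would be preferable, but tetracene's eighteen π orbitals exceed this workstation. Run both UB3LYP-GIAO and UHF-GIAO, which usually errs in the opposite direction, with identical geometry and basis. Accept the labels they share. Report a ring with modest values of opposite sign as probably nonaromatic, giving both numbers without treating them as strict bounds.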